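"We shut the gene down and little changed, so it hardly matters." That reading can be badly wrong. A fungus engineered so that its only copy of a gene can be repressed may be defective before any repressor arrives. You discover the missing part of the effect only by examining the wild-type parent.

Likewise, the inhibitor CLR01 can look unimpressive beside its nonbinding relative, CLR03. Without serum, high doses of that relative make fibroblasts sick, for unknown reasons, and so drag down the very signal that the inhibitor is meant to lower.

The mechanisms differ, but both experiments measure from a zero that has moved. Now try this one.

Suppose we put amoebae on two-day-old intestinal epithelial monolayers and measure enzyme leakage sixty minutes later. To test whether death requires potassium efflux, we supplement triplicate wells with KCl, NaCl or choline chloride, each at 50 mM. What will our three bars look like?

Notice that every bar comes from manipulated cells, so our zero can move here as well. Sodium and choline stand where the unrepressed fungus stood. Analogy can't tell you how active they are, so I will: expect choline to prevent over half the killing, and sodium nearly as much as potassium. You would probably call the protection nonspecific.

You would have missed a roughly threefold potency advantage over sodium. So give each salt a curve, starting near 1.5 mM and doubling up to 50, with killing in plain medium as 100%. Include potassium sulfate at half the molarity. Then compare IC50s, the cation concentrations giving half-maximal protection, and claim selectivity when the two potassium salts agree and both controls need reliably more.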